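A sample that is alive can respond to bench work before the experiment begins, so its apparent baseline may be something we created.

When cultured astrocytes, support cells of the brain, are washed into serum-free saline, one genotype increases its calcium responses within minutes, probably because lipoproteins are lost. A real difference from another genotype disappears.

When bone precursor cells are moved to a new dish, a stress pathway becomes active for several hours, possibly because spreading stretches their membranes. Untreated cells then look stressed. Neither washing nor replating was intended as a treatment, but each acts as one.

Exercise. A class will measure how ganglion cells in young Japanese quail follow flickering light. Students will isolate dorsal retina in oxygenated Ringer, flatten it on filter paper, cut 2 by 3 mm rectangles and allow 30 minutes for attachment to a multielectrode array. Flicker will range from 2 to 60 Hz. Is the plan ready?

Solution. Cutting is the unintended treatment here, since it reaches living cells shortly before their normal performance is assessed. In chick retina, corners tend to initiate spreading depression, a moving front of depolarisation that suppresses responses. Quail plausibly behave similarly, in which case students could underestimate how well the cells follow flicker.

Restoring serum rescues the astrocytes and waiting rescues the bone cells, but here we should avoid the trigger. Dissect in high-magnesium Ringer and cut rounded pieces 2–3 mm across from retina that never folded, accepting smaller ones where necessary. Since the advice comes from chicks, try it before class. Rounded quail pieces should show no advancing milky front and should give stable responses to repeated flashes.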